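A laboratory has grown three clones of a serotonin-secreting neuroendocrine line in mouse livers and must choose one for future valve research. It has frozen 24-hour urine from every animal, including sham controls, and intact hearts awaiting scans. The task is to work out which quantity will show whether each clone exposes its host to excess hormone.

The customary choice is urinary 5-HIAA, but it can remain near baseline in mice whose right heart valves are already thickening, so a useful clone could be discarded. Following the hormone suggests a better quantity.

Serotonin leaves the liver, crosses the right heart and meets the lungs, which probably remove much of the excess before it reaches peripheral blood. Sampling upstream means puncturing the heart, which leaves urine as the practical material.

Urinary 5-HIAA reflects only disposal through monoamine oxidase. Mice also glucuronidate serotonin, so extra production need not yield proportionally more 5-HIAA. This explanation is unproven here, but it motivates measuring unconjugated serotonin itself, by HPLC with electrochemical detection or LC-MS/MS.

Its concentration depends on urine dilution, as does that of creatinine, so division cancels the shared factor. A logarithm then turns fold changes into differences:

y = ln[serotonin (nmol/L) ÷ creatinine (mmol/L)]

For each clone, exp(mean y − sham mean y) estimates the fold excess. Findings vary between laboratories, so try both analytes first and check which follows right valve volume.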